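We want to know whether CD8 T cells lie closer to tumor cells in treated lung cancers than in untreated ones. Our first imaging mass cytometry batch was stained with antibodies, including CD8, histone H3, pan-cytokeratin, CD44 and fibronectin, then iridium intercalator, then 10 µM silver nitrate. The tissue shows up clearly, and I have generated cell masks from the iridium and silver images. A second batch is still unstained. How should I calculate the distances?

Rebuild the masks before measuring anything. Silver nitrate after iridium can produce flakes of both metals even at your concentration, while still outlining tissue convincingly. A flake mistaken for a nucleus can create a false cell or split a real one, changing nearest-neighbor distances. Excluding silver from the analysis leaves the iridium contamination intact.

Overlay iridium, silver and histone H3, looking for spots that share the first two signals without matching H3. For this batch, use H3 for nuclei once you have confirmed that its staining is sound. Obtain boundaries by scaling pan-cytokeratin, CD44 and fibronectin between their respective 0.5th and 99.5th percentiles, clipping to between zero and one, and averaging the well-stained channels. Where deposits obscure cells, stain replacement sections without silver.

Omit silver from the second batch entirely, and segment it the same way. Then measure from each CD8 T cell to its nearest tumor cell, take the median per patient, and compare the groups. How much flakes affect such distances is unknown, so compare your old and new masks to see.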